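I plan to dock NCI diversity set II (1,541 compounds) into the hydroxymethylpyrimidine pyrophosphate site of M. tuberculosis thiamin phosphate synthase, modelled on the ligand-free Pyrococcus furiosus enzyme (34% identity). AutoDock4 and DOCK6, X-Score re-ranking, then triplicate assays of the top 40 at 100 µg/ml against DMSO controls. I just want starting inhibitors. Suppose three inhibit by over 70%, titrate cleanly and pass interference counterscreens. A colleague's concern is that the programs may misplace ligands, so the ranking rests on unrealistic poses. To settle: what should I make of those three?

Your colleague may well be right about the poses. A model built at 34% identity from a ligand-free template can have misplaced side chains and loops, and a charged pyrophosphate site that normally involves magnesium is difficult to score. But docking only decides which 40 compounds reach the bench. Bad poses could lower your hit rate and leave good inhibitors among the 1,501 untested compounds, yet even a random ranking could not make an inactive compound inhibit the enzyme.

The thing that could undermine the three is an assay artefact. At 100 µg/ml, a compound of 300 Da is at about 330 µM, where aggregation, optical interference and reactive impurities are real possibilities. However, you are supposing clean titrations and passed counterscreens. Provided those cover detergent sensitivity and the detection step, there is little reason left to suspect an artefact.

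I would treat all three as real starting inhibitors of the enzyme in vitro, which is what you set out to find. Their activity does not establish the predicted poses, binding at the intended site or that docking beat random selection, but your aim requires none of those. Rank them by molar IC50 and chemical tractability, confirm identity and purity with fresh material, and move on to analogues. If you later want to design from the poses, that is the time for competition kinetics against hydroxymethylpyrimidine pyrophosphate and a co-crystal structure.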